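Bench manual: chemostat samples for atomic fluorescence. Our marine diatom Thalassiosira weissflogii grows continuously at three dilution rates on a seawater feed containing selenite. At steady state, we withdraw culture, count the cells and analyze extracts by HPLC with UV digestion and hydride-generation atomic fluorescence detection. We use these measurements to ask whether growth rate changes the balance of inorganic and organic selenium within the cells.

Give every sample three centrifugal washes containing phosphate. A plain salt wash thins out leftover medium but can leave adsorbed selenite, and the fluorescence detector cannot tell this from selenite released from within. If surface binding varies between vessels, it could even mimic a growth-rate effect.

1. Mix a wash of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃, adjust to pH 7.5, and cool on ice. Phosphate improves selenite removal, probably by taking its place on surfaces, with little loss of organic selenium. Exclude calcium and magnesium because they can precipitate it.
2. Sediment the sample for 20 minutes at 5,700 × g and 4 °C. Glass-fiber collection is unsuitable because it can carry much more selenite forward.
3. Disperse the cells in cold wash in a 5 mL tube, so that all surfaces are exposed. Centrifuge for 10 minutes at 3,800 × g and 4 °C, then discard the supernatant.
4. Perform two more identical washes, since one can leave removable selenite behind. Plunge the pellet into liquid nitrogen at once to stop metabolism.
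5. Validate before comparing vessels. The procedure rests on limited experience with stationary-phase cells, and its settings may not be best for growing diatoms. Split a pooled sample into six treatments: one, two or three washes, with or without phosphate.
6. Assess the extracts, because selenite that stays adsorbed never shows in the rinse. Express all peaks per cell, and check selenite by standard addition.
7. Adopt the procedure when selenite stops declining and organic peaks are maintained. A continuing decline calls for testing an extra wash. Shrinking organic peaks suggest leakage or cell loss, so revise the salinity or centrifugal force.
8. Record the residue as putative, wash-resistant selenite. Matching retention time does not establish identity, and surviving washes does not establish an internal location.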